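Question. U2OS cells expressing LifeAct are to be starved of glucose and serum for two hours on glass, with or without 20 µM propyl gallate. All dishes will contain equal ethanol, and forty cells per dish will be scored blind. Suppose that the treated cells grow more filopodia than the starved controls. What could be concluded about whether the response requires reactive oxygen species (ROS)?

Model answer. The solvent cannot explain the difference, since every dish receives the same amount. The weakness lies in using one broad reagent to stand for the removal of a whole family of interconverting molecules. Consuming one member can generate another, so a response driven by the second may grow even though the reagent is working.

Here the first member is probably superoxide, released outside the cell and poorly able to enter. Propyl gallate probably mimics superoxide dismutase and converts it to H₂O₂, which gets in and signals. To conclude that ROS are dispensable, or that they restrain filopodia, would therefore be to reject a real dependence.

The rise alone settles nothing, because propyl gallate enhances this response even though extracellular H₂O₂ drives it. Three further comparisons are needed. Starve cells with and without 60 µg/mL catalase, using heat-inactivated enzyme as a control. Keep fed cells for two hours with and without 0.2 mM H₂O₂. Finally, starve cells in propyl gallate with and without catalase. Mediation by H₂O₂ is supported if catalase suppresses induction and peroxide reproduces it, and more strongly so if catalase also abolishes the enhancement.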